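A pharmacologist who presses microneedles into skin and weights them down would assume that they stay there. Under a liquid drug reservoir, however, they can lift out and deliver nothing, making the drug seem unable to cross. Correct placement at the start says little about placement after liquid arrives.

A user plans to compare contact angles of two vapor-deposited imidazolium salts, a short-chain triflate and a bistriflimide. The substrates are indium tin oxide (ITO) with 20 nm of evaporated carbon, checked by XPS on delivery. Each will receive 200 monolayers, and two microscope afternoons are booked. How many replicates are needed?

Before counting replicates, notice that the only coverage check precedes the wetting. Whatever is lightly attached can shift in liquid, leaving the measurement to describe an arrangement that no longer exists. Here the carbon is the needle array and the deposited salt is the reservoir. Where the carbon gives way, droplets meet ITO, probably making carbon appear less wettable than it is. Replicates would share that error, however closely they agreed.

Needles can be clamped, but our advice for carbon is to lower the dose. Ionic liquids open this coating by about 200 monolayers, and a short-chain triflate does so by 100, despite complete initial coverage. Spend your first afternoon on 25, 50, 100, 150 and 200 monolayers of each liquid, with dosed bare ITO and undosed references. Inspect gaps and pinholes by SEM at 20,000–100,000× for the support's grain texture, and check suspect patches by AFM for steps near 20 nm. Then set your replicate number from the scatter at a common dose that leaves the carbon intact under both liquids.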